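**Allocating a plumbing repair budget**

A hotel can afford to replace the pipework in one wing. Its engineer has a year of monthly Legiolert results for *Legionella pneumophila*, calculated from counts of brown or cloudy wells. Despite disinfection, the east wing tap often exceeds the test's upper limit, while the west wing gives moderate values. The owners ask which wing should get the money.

Such readings arise when bacteria discolor or cloud wells, and species besides *L. pneumophila* can do so. One colonizing the east tap could saturate trays repeatedly while the west wing's positives are real, reversing the ranking. Label the old values presumptive and resample. Before discarding each tray, test random large and small positive wells by species-specific PCR under BSL-2 containment. If any fails, test the rest and recalculate from confirmed wells, or declare the tray unquantifiable. Allocate the money only on confirmed results from both wings.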